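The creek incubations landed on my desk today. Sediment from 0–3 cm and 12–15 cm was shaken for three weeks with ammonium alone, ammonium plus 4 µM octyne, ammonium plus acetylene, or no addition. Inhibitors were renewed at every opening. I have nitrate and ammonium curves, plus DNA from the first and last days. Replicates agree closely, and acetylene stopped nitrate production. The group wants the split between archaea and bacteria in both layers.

My first impulse is to call everything in the octyne bottles archaeal. However, sediment bacteria can keep a tenth to over half of their activity at this dose. If the layers differ in that respect, I would invent an ecological trend. Tight replicates and successful acetylene controls cannot exclude this.

So the DNA comes first. I need bacterial and archaeal amoA counts for both dates in every treatment. Bacteria multiplying under octyne while nitrate accumulates would indicate incomplete inhibition, assuming they grow only by oxidizing ammonia.

If so, I will fit all four treatments together, one layer at a time. Each group oxidizes at r = f × vmax × B × C/(K + C) and grows as dB/dt = Y × r − k × B. Here B is cell density, C ammonium, vmax maximum rate per cell, K half-saturation, Y yield and k decay. The active fraction f is one without inhibitor, zero with acetylene, and fitted for bacteria under octyne.

I will use literature priors and log-transformed nitrate and gene counts, check the fit, and integrate the uninhibited rates for the shares.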